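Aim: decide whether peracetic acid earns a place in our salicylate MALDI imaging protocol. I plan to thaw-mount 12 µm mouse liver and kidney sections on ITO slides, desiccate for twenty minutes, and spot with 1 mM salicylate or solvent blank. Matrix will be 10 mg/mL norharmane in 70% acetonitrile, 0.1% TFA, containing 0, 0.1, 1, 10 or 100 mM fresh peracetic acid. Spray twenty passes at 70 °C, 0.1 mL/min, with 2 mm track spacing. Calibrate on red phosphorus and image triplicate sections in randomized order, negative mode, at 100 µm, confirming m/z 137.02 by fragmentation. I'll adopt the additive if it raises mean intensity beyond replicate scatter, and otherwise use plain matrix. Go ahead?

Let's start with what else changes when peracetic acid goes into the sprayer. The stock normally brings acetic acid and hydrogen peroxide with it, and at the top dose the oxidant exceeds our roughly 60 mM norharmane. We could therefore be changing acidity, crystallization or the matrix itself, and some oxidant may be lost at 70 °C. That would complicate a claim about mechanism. For a practical decision, we can count those effects as part of the treatment, and the solvent blanks should expose any false gain from oxidized background. They do suggest, however, that signal may rise and then fall with dose.

So what would we know if none of our four doses helped? The series is wide, but it samples only once per decade. A broad optimum would show up, whereas a narrow one could sit between two doses and leave no hint worth following. Triplicates and randomized order would not help with a concentration we never sprayed.

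Reasoning takes us no further, since it cannot say whether the optimum is narrow or where it lies. It has been found experimentally with this matrix that the gain for salicylate is confined to around 5 mM. At 1 mM little happens, and 10 mM already suppresses signal, probably in part because excess additive makes the crystals larger and uneven. The evidence is limited and the exact peak uncertain, but our gap from 1 to 10 mM risks skipping the whole benefit.

I would replace the series with 0, 2, 3.5, 5 and 7 mM before starting, then adopt the additive if its gain on tissue exceeds replicate scatter.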